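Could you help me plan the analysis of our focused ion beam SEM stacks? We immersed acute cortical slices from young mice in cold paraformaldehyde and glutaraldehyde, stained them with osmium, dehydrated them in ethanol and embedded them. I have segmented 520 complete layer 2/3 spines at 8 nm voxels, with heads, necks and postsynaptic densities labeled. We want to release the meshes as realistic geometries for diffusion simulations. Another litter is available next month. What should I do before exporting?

The detail that matters is immersion fixation followed by ethanol dehydration. That sequence can remove nearly half of a head's volume while leaving its postsynaptic density (PSD) unchanged, and fine voxels simply record the shrunken shape. Raw meshes could exaggerate concentration changes about 1.8-fold. Enlarging the voxels would restore the heads but make PSD areas about 50% too large, so treat each label separately.

1. Divide slices from each new mouse between your exact protocol and high-pressure freezing with freeze-substitution. Freeze within minutes of dissection, and keep the layer, resin and imaging orientation the same.

2. Sample about 300 random head profiles per preparation from single image planes. Require a PSD, a facing bouton full of vesicles and no mitochondria. Record head area and PSD length along its curve.

3. Multiply the fixed head areas by trial values of k, and keep the value that minimizes χ² against the frozen histogram. If shrinkage is equal in all directions, the linear factor is S = √k. Make a separate comparison for PSD length.

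4. Scale head dimensions by S, head membrane areas by S² and head volumes by S³. Until the new litter is processed, use 1.22, 1.49 and 1.81. Keep each PSD at its measured area unless your comparison shows a change, which means redrawing its patch on the enlarged head.

5. Do not enlarge the necks with the heads, because necks may actually be thinner in frozen tissue.

6. Confirm that the scaled and frozen histograms agree from smallest to largest. If they do not, one factor is insufficient. Compare S among mice, and run a test simulation on both raw and corrected meshes.

Release both versions. The starting factors rest on limited two-dimensional data and labs disagree about the effect, so your own calibration takes priority. Even frozen slices only approximate living brain.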